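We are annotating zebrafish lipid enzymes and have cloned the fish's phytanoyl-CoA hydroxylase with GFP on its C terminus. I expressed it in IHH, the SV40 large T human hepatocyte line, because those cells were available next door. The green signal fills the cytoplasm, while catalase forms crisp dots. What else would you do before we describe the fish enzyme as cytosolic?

Repeat the transfection in HepG2 cells or control skin fibroblasts. This hydroxylase normally reaches peroxisomes through a PTS2 signal, and IHH lacks the necessary receptor, PEX7, so even the human enzyme would stay cytosolic. Catalase travels by PTS1 and cannot reveal that fault.

In each host, stain for endogenous thiolase, another PTS2 protein, alongside catalase. Include your neighbours' cells, since the defect was characterized in just one stock. Diffuse thiolase with dotted catalase disqualifies a host. Judge your fusion only where both are punctate, by its overlap with catalase.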